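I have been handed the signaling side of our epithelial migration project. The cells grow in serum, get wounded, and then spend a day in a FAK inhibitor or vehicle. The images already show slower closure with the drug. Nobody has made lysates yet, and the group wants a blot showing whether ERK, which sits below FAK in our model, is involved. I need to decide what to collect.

I should harvest at about one hour and again at the endpoint, each time with its own vehicle, and probe phosphorylated and total forms of both FAK and ERK.

Our model tempts me to predict less phospho-ERK, or no change if serum compensates. I need room for a third outcome. In Caco-2 cells, PF-573228 can lift phospho-ERK well above baseline within an hour and keep it high a day later, while FAK phosphorylation and migration drop. Elsewhere ERK falls or holds steady, so I must find the direction in our cells. The closure images cannot tell me.

I will divide the treated phospho/total ratio by the matching vehicle ratio, test two-sided, and let pilot scatter set the replicate number. FAK-pY397 will tell me whether the drug worked.

If the two harvests point opposite ways, I will add times between them and compare closure over those intervals. If ERK overshoots, I will want a dose series and a knockdown before suggesting lost feedback, since that explanation is untested and off-target activity is possible.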